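# In saline, tapping releases PVA-grown GUVs as clusters, while gentle pipetting frees single vesicles

When you swell giant unilamellar vesicles (GUVs) on polyvinyl alcohol (PVA), tapping the chamber is a natural way to harvest them. It works in low-salt Tris (10 mM Tris-HCl, 1 mM EDTA), where DOPC vesicles grow as separate, closed spheres. With 150 mM NaCl, whether in Tris, HEPES or PBS, they instead grow as crowded hemispheres attached to the film. In HEPES/NaCl or PBS, tapping releases densely packed clusters. Even a few seconds of bath sonication increases defects such as internal tubules, attached debris and stronger membrane fluctuations.

The added NaCl causes the change in growth, but the mechanism isn't established. Crowding may be what prevents single release, although salt could instead make the membranes stick together.

In saline, harvest by gentle pipetting. With a small lipid load, expect free-floating vesicles of roughly 10–100 µm without visible defects.

1. Spin coat plasma-cleaned glass with 5% PVA (molecular weight about 145,000) and dry it for 30 minutes at 50°C.
2. Spread dye-labeled lipid uniformly with a microsyringe, which yields more detached vesicles than drops or stripes. A small load, 5 µl of 1 mg/ml over a circle 22 mm across (about 1.3 µg/cm²), works with pipetting. It can give fewer, better-separated vesicles, though how much it helps on its own is less certain.
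3. Dry under vacuum for at least two hours, then swell in 1 ml of buffer for about an hour at room temperature.
4. Gently pipette 200 µl of buffer up and down just above the surface. Do not tap or sonicate.
5. Transfer with a cut tip into a chamber coated with 3 mg/ml beta-casein.

Under fluorescence, inspect the film before harvest, and count single, clustered and defective vesicles after transfer. If a heavier load gives crowding and clusters, first try 5 µl. Don't assume that going lower still will remove clusters, as it may only cut your yield.

This behavior holds for DOPC on PVA at room temperature. It isn't established for charged lipids, cholesterol mixtures, intermediate salt levels, divalent cations or other temperatures, so start with pipetting there too and inspect the harvest. Electroformation of DOPC in saline also gives attached hemispheres, but gentle pipetting does little to release those.

On PVA, choose the harvest method by the salt in your buffer: tapping is fine in low-salt Tris, but at physiological salt, pipette gently just above the film.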